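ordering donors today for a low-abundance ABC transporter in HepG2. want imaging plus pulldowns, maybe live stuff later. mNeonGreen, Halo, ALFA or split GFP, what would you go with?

I'd go with Halo. For a scarce protein, far-red dyes such as JF646 or JFX650 give you bright, stable signal away from HepG2's considerable green autofluorescence, and one knock-in covers fixed imaging, live work and pulldowns. If you can, add ALFA to the same donor. It costs only about 15 residues and gives you nanobody capture with gentle peptide elution, even after dye has occupied the Halo site.

Before ordering, check these:

1. Choose a cytosolic terminus, following any functional published fusion. The C-terminus often works, but ABCG proteins are usually tagged at the N-terminus, and MRP2, MRP4 and CFTR have C-terminal PDZ-binding motifs that a tag can mask. MRP2's N-terminus is also extracellular.

2. Use a flexible linker of 10 to 15 residues and homology arms of 500 to 800 bp. Cut within about 10 bp of the insertion, and make sure the donor destroys the guide site.

3. Plan for enrichment, since positives may be too dim to sort and HepG2 clones grow poorly. A loxP-flanked resistance cassette with its own promoter is safer than 2A selection at a weak locus. Remove it with Cre afterward.

For imaging, start with 100 to 200 nM dye for 30 minutes, wash well, and treat parental cells identically. Some ABC transporters export rhodamines, so if labeling is weak, try more dye or an efflux inhibitor. For pulldowns, start with 1% DDM plus 0.1% CHS, and warm gel samples at 37°C, because boiling aggregates these proteins. Confirm localization and transport before relying on the line.

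Of the alternatives, ALFA alone is best if Halo disrupts trafficking. It fits on a cheap oligo donor, so I'd order that today as a backup. If your transporter's location isn't established, make both lines with the same guide and compare their staining, since a larger tag may hold protein in the ER or Golgi even in healthy cells. mNeonGreen makes sense for a better-expressed protein when you want to skip labeling. Split GFP is easy to knock in, but it needs GFP1-10 supplied, and a single copy will probably be too dim here.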